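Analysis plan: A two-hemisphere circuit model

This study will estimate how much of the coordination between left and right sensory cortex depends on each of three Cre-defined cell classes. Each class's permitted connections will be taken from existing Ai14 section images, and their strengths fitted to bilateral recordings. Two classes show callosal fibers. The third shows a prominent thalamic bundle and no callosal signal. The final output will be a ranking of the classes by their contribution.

Fixing the third class's crossing connection at zero could make its low rank an artifact of labeling. Ai14 can display a compact bundle yet miss a diffuse pathway entirely, and its symmetrical expression conceals which side a branch came from. We will therefore code this connection as unknown until it is traced.

Mice will receive unilateral Cre-dependent AAV2-CAG-Flex-ArchT-GFP, initially 200 nL, with three to four weeks for strong expression. Injections will span several areas and include large ones. Brains will qualify only if GFP somata are tdTomato-positive and limited to the intended layer and hemisphere. We will score the callosum and opposite cortex separately in serial sections, starting at the mirrored site, and tabulate findings by area and injection size.

Axons in the target will establish the connection even without a visible crossing. A zero will require negative large injections and independent single-axon tracing. The frequency of reporter misses is unknown, and tracing will not give the fraction of cells that cross, so we will report rankings across a range of connection strengths.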